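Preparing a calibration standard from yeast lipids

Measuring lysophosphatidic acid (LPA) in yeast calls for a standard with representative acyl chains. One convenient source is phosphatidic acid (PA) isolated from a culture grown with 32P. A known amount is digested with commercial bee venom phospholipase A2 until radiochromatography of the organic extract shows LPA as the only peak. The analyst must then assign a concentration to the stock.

Assign the concentration from the product itself, because disappearance of PA does not guarantee equivalent LPA. Phosphatase activity in the enzyme preparation may strip the labelled phosphate from LPA, sending it into the aqueous phase and leaving monoacylglycerol that the detector cannot see. No typical loss is established, so each lot needs checking.

Look for monoacylglycerol by TLC in hexane/diethyl ether/acetic acid (60:40:1), using a standard and primuline staining. Isolate the LPA by preparative TLC, then divide its counts by the PA's decay-corrected specific activity, which the surviving LPA retains. Divide this amount by the stock volume.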